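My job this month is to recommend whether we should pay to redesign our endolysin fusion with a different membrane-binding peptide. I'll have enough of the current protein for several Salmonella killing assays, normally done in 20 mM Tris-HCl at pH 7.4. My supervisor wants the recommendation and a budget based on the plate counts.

Flat counts in that buffer could have me replacing a working protein. Switching to HEPES or raising the pH uncovers killing for one known fusion and strain, so I should check ours first.

I'll cross Tris and HEPES, both 20 mM, with pH 7.4 and 8.0. Each gets 20 µM enzyme and a separate storage-buffer control, with plating after 0, 3, 6 and 12 hours at 37°C. If killing repeats anywhere while controls survive, I'll budget for formulation tests. If everything stays negative, I'll recommend redesign.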